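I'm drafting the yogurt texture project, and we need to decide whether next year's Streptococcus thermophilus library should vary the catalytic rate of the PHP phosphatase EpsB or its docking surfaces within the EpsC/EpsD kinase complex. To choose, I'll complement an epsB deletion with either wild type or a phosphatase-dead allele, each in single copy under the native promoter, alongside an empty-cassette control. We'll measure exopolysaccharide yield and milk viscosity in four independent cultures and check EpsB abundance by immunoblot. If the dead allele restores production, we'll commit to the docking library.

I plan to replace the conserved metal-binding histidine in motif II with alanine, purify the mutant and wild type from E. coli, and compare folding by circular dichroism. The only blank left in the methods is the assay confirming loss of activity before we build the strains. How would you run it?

The result that commits you to the docking library is rescue by the mutant, so the expensive mistake would be calling a slow enzyme dead. A few percent of normal activity might keep EpsD adequately dephosphorylated over hours of fermentation, especially if EpsB is docked beside it. You would then credit the rescue to binding when catalysis was still doing the work.

The usual assay, hydrolysis of p-nitrophenyl phosphate, leaves that possibility open. It uses a small, weakly bound substrate that makes none of the protein contacts, so a mutant could fall below detection and still act on EpsD. Your substitution makes this a real concern. PHP enzymes hold their metals with several ligands, and removing one histidine may only weaken binding. The protein could lose metal during purification, look inactive, and recover some function in a cell that accumulates manganese.

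Your other controls address different problems. Single-copy expression and the immunoblot should exclude rescue through overproduction, and the empty cassette shows what happens without EpsB. Circular dichroism will catch gross unfolding, but says little about metal occupancy or residual turnover. I can't predict whether this allele will leak, but I am quite sure a negative colorimetric result would not settle it.

I would therefore measure dephosphorylation of EpsD itself. Produce it in E. coli with the activating region of EpsC so that it autophosphorylates, purify the complex away from ATP, and follow phosphotyrosine relative to total EpsD by immunoblot. Compare wild type, mutant and no added enzyme near cytoplasmic pH, at your fermentation temperature, sampling for as long as a fermentation lasts.

Build in two precautions. Preincubate and assay both proteins with manganese at concentrations from low micromolar to about a millimolar, so that metal rescue can show itself. Also dilute wild type down to a thousandth of the mutant concentration, so that a negative result has a numerical limit. Build the strains if the mutant stays at background across that manganese range while the most dilute wild type still registers. If it shows activity, remove a second catalytic residue and retest first.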